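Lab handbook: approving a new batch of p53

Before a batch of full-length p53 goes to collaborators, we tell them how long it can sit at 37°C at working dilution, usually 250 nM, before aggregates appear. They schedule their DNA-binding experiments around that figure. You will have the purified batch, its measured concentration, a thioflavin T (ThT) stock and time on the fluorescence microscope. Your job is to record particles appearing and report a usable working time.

1. Filter the ThT stock, then measure its concentration by absorbance, because filtering can remove dye.

2. Begin with 1 µM ThT. Do not copy staining or plate-reader recipes. As little as 10 µM can hold back p53 aggregation, which would promise too long a working time to collaborators whose buffers contain no dye.

3. Verify this choice, since it rests on limited evidence. At the lowest protein concentration that measurably aggregates, run reactions containing 0, 0.5, 1, 5 and 10 µM ThT.

4. Top them all up to the same dye concentration just before the final images. Otherwise, stronger staining could mask a loss of aggregates.

5. Keep the least dye that shows particles live while leaving counts, areas and intensities like those of the sample grown without it.

6. If particles are faint, average about 50 frames of 50 ms and apply a bandpass filter. This improves detection without adding a possible inhibitor.

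7. Time the batch in 30 µL droplets, clear of the walls of a sealed, humidified glass-bottomed chamber. Image them in place, because sticky aggregates transfer poorly.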